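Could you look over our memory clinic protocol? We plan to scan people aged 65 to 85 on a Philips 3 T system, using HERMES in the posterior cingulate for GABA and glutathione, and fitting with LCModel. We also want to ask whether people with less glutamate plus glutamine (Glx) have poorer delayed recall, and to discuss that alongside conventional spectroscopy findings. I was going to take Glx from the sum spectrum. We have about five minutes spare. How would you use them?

Add short-echo-time PRESS in the same voxel and make it your primary Glx measure.

Your recall question depends on how people are ordered. In adolescents and young adults, Glx from neither the HERMES sum nor the GABA difference spectrum reliably orders people as PRESS does. That is known for the anterior cingulate and thalamus on Siemens 3 T scanners with Osprey fitting. It isn't established for your age group, region, vendor or software, and results differ from lab to lab, so your protocol should include its own check.

1. Acquire PRESS with an echo time of 35 ms and 64 averages repeated every 2 seconds. Allow about two minutes, plus setup and a water reference. Keep the voxel's position and size identical to those for HERMES.

2. Extract three Glx values per person, from PRESS, the sum and the difference spectrum. Don't favour the sum simply because it avoids subtraction, as both HERMES spectra draw on all the acquired data.

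3. Calculate the Spearman rank correlation between each HERMES estimate and PRESS. Obtain confidence intervals, for example by resampling participants with their paired values kept together.

4. Read the intervals as well as the estimates. A convincingly strong correlation would support using that HERMES estimate to rank people on your setup, though not as an absolute value. Otherwise, keep it exploratory.

5. Resist fixing any mismatch with a conversion factor. You could make the means match perfectly and still have the same disagreement about who has more Glx. Don't count on tissue correction to restore agreement either.

6. If someone tires before PRESS is finished, leave that value missing. Do not fill it from HERMES or pool the two.

Run your main analysis of delayed recall against PRESS Glx, and set that result beside the conventional literature.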